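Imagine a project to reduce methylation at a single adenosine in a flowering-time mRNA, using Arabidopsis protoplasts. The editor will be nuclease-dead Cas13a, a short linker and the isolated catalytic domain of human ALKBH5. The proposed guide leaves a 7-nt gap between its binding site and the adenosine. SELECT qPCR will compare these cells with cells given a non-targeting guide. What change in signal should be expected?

The usual reasoning is that ALKBH5 prefers single-stranded RNA, so an offset guide should edit best. Its flaw is that substrate preference alone does not establish where a tethered enzyme can act.

Start from the measurement. Methylation hinders SELECT's elongation and ligation, so product depends on both transcript amount and methylation. Assuming doubling in each cycle, define ΔCt as the SELECT Ct minus the Ct for target transcript abundance. Then

R = 2^(ΔCt of non-targeting control − ΔCt of test guide).

Unchanged methylation gives R near 1. Demethylation gives R above 1, although R − 1 is not the fraction removed.

Which guide raises R must come from observation. In human embryonic stem cells, this editor can demethylate with covering guides where flanking guides fail, for reasons still unresolved. In protoplasts, R near 1 is therefore a real risk for the proposed guide.

Compare two spacers covering the adenosine with one 3–10 nt away on each side. Choose the guide giving the largest reproducible R, provided the inactive H204A fusion does not reproduce the rise.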